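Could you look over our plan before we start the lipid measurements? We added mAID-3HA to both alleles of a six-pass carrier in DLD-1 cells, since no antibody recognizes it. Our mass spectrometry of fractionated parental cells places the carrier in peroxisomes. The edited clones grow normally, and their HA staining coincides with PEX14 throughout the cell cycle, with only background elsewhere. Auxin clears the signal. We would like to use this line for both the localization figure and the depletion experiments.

An epitope stain shows where the fusion protein sits, which need not be where the native protein goes. A degron cassette can hold much of a multipass protein in the endoplasmic reticulum or Golgi without slowing growth. When such a fusion is the only evidence of location, you need a separate knock-in with just a small epitope to assign the organelle.

Your fractionation, however, has already located the untagged carrier in peroxisomes, and the fusion appears there with no buildup elsewhere. Another knock-in is unnecessary, so go ahead with the line you have.

For the figure, show HA and PEX14 together, include parental cells as the staining control, and present the fractionation profile beside the images. Next, run an auxin time course and choose the earliest point at which the protein is gone on a blot. Collect lipid samples from then onward, using edited and parental cells, each with and without auxin. Those four groups separate the effects of depletion from those of the tag or the compound. Confirm any phenotype by rescue with a degron-free copy and by an independent knockdown.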